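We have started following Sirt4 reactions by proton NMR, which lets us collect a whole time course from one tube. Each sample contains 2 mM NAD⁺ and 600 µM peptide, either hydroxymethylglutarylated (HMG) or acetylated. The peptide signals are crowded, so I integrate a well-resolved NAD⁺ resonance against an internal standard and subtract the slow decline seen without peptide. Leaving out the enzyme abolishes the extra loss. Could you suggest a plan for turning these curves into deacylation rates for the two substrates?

Measure the deacylated peptide directly in a reaction that you also follow by NMR, and use it to calibrate the NAD⁺ loss. HMG peptide causes Sirt4 to consume NAD⁺ by hydrolysis as well as by deacylation, so your curves could overstate its conversion roughly 2.5-fold. Acetyl peptide runs close to one for one, which means the error would also inflate the preference for HMG. Your controls cannot expose this, because the extra hydrolysis needs both enzyme and peptide.

1. For each substrate, prepare a reaction and a peptide-free blank in your usual NMR buffer, at the probe temperature.
2. Withdraw aliquots at the times of the first and last spectra. Stop each with an equal volume of 0.5% trifluoroacetic acid.
3. Determine modified and deacylated peptide by LC-MS or reverse-phase HPLC, with standards for both, and correct for dilution.
4. Verify that the fall in substrate equals the rise in product. Simply seeing a product peak does not tell you how much NAD⁺ was used productively.
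5. Calculate each peptide's coupling fraction over that interval: f = deacylated peptide formed / blank-corrected NAD⁺ consumed.
6. Check that the acetyl sample gives f close to 1. If it is also low, investigate your standards and peptide recovery before interpreting the HMG value.
7. Repeat at another time point and across any peptide concentrations you plan to use. If f is steady, multiply each net NAD⁺ consumption rate by its own f, and only then compare substrates. If it drifts, take rates from the peptide measurements.

While you wait for chromatography, use 0.4 as a placeholder for HMG, so that a net loss of 200 µM NAD⁺ suggests about 80 µM product. Support for that figure is limited, and your sequence or buffer may shift it. Any other sirtuin or acyl group needs its own calibration.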